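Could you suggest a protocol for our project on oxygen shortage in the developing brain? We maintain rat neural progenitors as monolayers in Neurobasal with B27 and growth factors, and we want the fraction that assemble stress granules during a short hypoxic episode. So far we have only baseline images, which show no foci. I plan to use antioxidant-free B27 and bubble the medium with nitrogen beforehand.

Both precautions leave a possible inhibitor in place. Neurobasal itself supplies roughly 0.23 mM sodium pyruvate, and pyruvate can keep hypoxic cells from making granules. Support for this is narrow and comes from glioblastoma, so build a check into your first experiment.

1. One hour before hypoxia, rinse the progenitors and divide the wells among three media: their usual medium, serum-free high-glucose DMEM with glutamine and no pyruvate, and that DMEM with 1 mM pyruvate restored. Prepare a matching normoxic set.
2. Draw off half of each well's volume just before gassing. Flush with nitrogen containing 5% CO2 for ten minutes to bring oxygen under 1%, and start with a one-hour exposure.
3. Fix without delay, because reoxygenation disperses granules within half an hour.
4. Count cells with cytoplasmic TIAR and G3BP2 double-positive foci, examining at least 100 per condition in triplicate.

The two DMEM groups both lack B27 and growth factors, so a difference between them points to pyruvate. Adopt the shortest exposure that gives clear granules while the normoxic wells remain negative.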